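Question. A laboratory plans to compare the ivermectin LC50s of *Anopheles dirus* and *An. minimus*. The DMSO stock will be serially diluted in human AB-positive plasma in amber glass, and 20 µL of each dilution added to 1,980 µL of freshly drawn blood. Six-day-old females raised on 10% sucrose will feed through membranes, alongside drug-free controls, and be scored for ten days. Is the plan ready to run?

Model answer. The mention of plasma raises the question of whether a substitute is replacing the material of interest. Substitutes can change a treatment's effect while leaving untreated controls looking normal. At equal ivermectin concentrations, plasma meals kill fewer *An. dirus* but more *An. minimus* than whole blood does, for unknown reasons, which would distort this very comparison.

That bias, however, requires plasma to replace blood as the meal. Here it only carries the drug, and 99% of what the mosquitoes drink is fresh whole blood. The diet is acceptable too, although sucrose alone appears to give more control deaths than a brief course of vitamins does. Prolonged multivitamins inflate the *An. dirus* LC50, which is why supplements are best stopped 48 hours after emergence, but these females receive none.

The plan is ready. Feed as described, fit each species' curve with its baseline mortality, and compare the whole-blood LC50s.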